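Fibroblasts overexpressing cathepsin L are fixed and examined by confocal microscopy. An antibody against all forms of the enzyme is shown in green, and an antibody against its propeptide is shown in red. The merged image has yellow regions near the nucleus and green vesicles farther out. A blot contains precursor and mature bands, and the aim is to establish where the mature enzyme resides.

Green signal arises from three populations: mature enzyme, exposed precursor, and precursor whose propeptide epitope is concealed. Red arises from exposed precursor alone. Removing red from green therefore leaves mature enzyme plus concealed precursor, two unknowns that a denatured lysate cannot separate by location.

It follows that one unknown must be eliminated experimentally. Find cells with precursor but no detectable mature band on a reducing blot, then stain and image them identically. If green-only vesicles remain, assign no isoform. If they vanish, the mature assignment gains support and merits confirmation by blotting isolated vesicles.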